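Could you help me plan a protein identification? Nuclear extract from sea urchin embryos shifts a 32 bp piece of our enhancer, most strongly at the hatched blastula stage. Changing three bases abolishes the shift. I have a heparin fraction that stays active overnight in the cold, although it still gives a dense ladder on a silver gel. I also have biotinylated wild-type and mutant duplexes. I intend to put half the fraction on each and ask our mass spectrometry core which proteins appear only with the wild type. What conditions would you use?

A list of proteins found only with the wild type could be very long and still omit your factor. Sticky proteins will crowd both eluates, and a little factor can cling to the mutant beads, so you would strike it off. Bind each half twice instead, in opposite orders.

1. Make your heparin fraction from hatched blastulae. Bring it to gel-shift salt and titrate poly(dI-dC), starting near 15 µg/mL. Purer fractions need less.
2. Prepare two portions of wild-type beads and two of mutant beads, all with equal DNA loading.
3. Divide the fraction evenly. Give the experimental half mutant beads and the control half wild-type beads for about an hour in the cold. **Keep the supernatants.** Both have now lost sticky proteins, and the control has also lost most of its factor.
4. Run a gel shift. The experimental supernatant should be active and the control nearly silent. If the control still shifts well, use more beads or repeat this round in both halves.
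5. **Move the mutant-bead supernatant onto fresh wild-type beads, and the wild-type-bead supernatant onto fresh mutant beads.** Incubate again.
6. Wash these beads identically and elute in salt steps, going as high as 1 M KCl. Only the wild-type beads should yield activity. Send the core the active fraction and its matching control.
7. Expect plenty of background even now, and rank the wild-type-enriched proteins by spectral counts and distinct peptides.
8. Translate the leaders in vitro and test them singly and together, since a subunit may be inactive alone and have no recognizable DNA-binding domain. Look for the native shift and competition pattern, then check that antibodies supershift the native complex.

This design has little evidence behind it, so let the gel shifts decide whether you continue. Abandon it if mutant beads remove much of the activity or the factor dies during two incubations.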